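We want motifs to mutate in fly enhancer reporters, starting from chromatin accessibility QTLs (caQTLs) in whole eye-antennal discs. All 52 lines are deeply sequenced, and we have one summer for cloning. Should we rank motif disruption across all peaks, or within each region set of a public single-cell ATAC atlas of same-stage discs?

Miscalled variants would be many people's first concern, but deep sequencing largely covers that. I would think about how small a fraction of your material any one signal occupies, since a large indifferent background can drown it. In trypanosomes, newly made fatty acids go undetected by carbon-13 labelling, probably because so much unlabelled fat surrounds them.

Your background is the peaks of all the other cell types. Their caQTLs and nonfunctional motif matches flatten a specialised factor's enrichment, so you would spend the summer mostly on ubiquitous factors.

Take the second route. For each cell type's regions, keep only the caQTLs and the non-associated control SNPs lying inside them, and compare motif disruption by Fisher's exact test. The atlas needn't include your lines. Correct across motifs and sets, then pick reporters from those hits, adding any broad factors from a pooled run.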